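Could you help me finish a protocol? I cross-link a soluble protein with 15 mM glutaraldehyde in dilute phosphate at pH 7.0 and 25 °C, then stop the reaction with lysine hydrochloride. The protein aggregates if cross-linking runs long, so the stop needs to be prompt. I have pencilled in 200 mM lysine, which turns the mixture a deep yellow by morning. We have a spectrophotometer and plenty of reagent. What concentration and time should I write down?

Write down 50 mM for 30 minutes provisionally, then measure. Each mole of lysine hydrochloride brings a mole of chloride, and salt appears to slow the reaction, so 200 mM can develop color more slowly than even 20 mM. Overnight color hides that delay.

1. Adjust the stock to pH 7.0. Prepare replicates at 20, 50, 100, 150 and 200 mM under your working conditions, omitting protein to keep them clear. Check that the pH holds.
2. Include 50 mM lysine plus 150 mM NaCl. If this slows toward the 200 mM curve, salt contributes.
3. Read baseline-corrected absorbance at 437 nm every five minutes for 30 minutes, then at one and 24 hours.
4. Calculate X(t) = A(t)/A∞, using the late absorbance shared by the high doses as A∞.
5. Choose the dose with the highest X within the time your protein tolerates, counting both cross-linking and quenching.

Expect roughly a quarter of the apparent conversion to remain unfinished at half an hour, so exchange the buffer and confirm that aggregation stops. The evidence for 50 mM is thin and color is indirect, so with your tight timing, also assay residual aldehyde.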